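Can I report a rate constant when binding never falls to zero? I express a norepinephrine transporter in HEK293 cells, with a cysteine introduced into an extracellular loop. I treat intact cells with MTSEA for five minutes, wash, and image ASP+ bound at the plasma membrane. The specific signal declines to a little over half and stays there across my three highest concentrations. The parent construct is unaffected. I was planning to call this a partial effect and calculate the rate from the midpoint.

Yes, your plan is sound. Leftover binding is misleading when a cysteine faces the cytoplasm of a cell, because even millimolar MTSEA may reach only some of the transporters. In that case you would raise the detergent dose until inhibition stopped growing, while checking that binding survived. Your cysteine is extracellular and you measure surface binding, so the reagent already has access. A detergent series would add nothing.

Normalize the specific membrane signal to cells that received no MTSEA, and fit the curve with its lower plateau free to vary. Take the IC50 as the concentration halfway between the untreated level and that plateau. Then calculate k = ln(2)/(t × IC50), using 300 seconds and a molar IC50 to get M⁻¹ s⁻¹.

The flat end of your curve indicates that the reaction is complete, and the unaffected parent ties it to your cysteine. Report that modification partly reduces binding under your assay conditions. This result alone does not establish that the residue contacts substrate.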